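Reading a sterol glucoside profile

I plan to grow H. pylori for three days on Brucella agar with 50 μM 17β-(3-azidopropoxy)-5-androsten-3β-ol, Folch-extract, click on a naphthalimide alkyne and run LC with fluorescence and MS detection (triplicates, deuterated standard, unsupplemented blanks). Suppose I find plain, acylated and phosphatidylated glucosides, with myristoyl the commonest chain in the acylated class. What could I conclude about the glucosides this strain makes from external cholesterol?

My first question is whether the enzymes treat this analogue as cholesterol. It retains the 3β-hydroxyl that is glucosylated and the Δ5 ring system, while the azidopropoxy group replaces the distant tail with one of similar length. Acyl and phosphatidyl groups are then added to the glucose, further still from the change, and the bulky dye arrives only after extraction.

The more polar tail could alter uptake or turnover, and thus the amounts in each class. To change the leading acyl chain, however, it would have to alter which phospholipid donors the acyltransferase uses. I think that is unlikely, especially as myristate is abundant in H. pylori phospholipids and the three classes match its known natural products.

I also wonder about ordinary cholesterol from any blood or serum in the agar. It would compete with the probe, but its products cannot click, so it would mainly weaken the signal.

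I would conclude that this strain takes up external sterol and very probably converts cholesterol into cholesteryl glucoside and its acyl and phosphatidyl derivatives, with the myristoyl form the leading acylated species. That describes three-day agar cultures, and I would treat the exact amounts and class ratios as approximate for cholesterol itself.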